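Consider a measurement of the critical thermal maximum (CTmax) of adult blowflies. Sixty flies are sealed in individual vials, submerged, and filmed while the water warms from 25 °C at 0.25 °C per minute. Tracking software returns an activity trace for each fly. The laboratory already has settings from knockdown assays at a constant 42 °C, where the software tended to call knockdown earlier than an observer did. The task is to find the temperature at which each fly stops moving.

The usual approach subtracts the existing noise threshold and takes the last nonzero activity, but one bubble after coma then counts as movement. Although missed twitches make static knockdown early, overestimation is likelier on this ramp, probably because warming water adds false detections. Evidence for this is limited, so establish the direction for each assay type. Reset the threshold using dead flies filmed through the whole ramp, inspect endpoints falling well after activity collapses, and calculate automated minus manual CTmax for a subset. Here, an endpoint eight minutes late adds 2 °C.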